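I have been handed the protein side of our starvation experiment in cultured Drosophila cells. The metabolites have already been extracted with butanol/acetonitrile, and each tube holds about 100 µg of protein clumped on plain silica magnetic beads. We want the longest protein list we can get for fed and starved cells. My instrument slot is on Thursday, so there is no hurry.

I could leave ordinary trypsin on overnight at room temperature, but I should get roughly a quarter more proteins with heat-stable rapid trypsin, possibly because heat opens the clumps. I will use 1:10 enzyme:protein in rapid digestion buffer, shaking at 60 °C for 40 minutes.

I must not choose by missed cleavages. Overnight digests can look cleanest while identifying the fewest proteins, because anything left on the beads goes unscored. The evidence is narrow and may not transfer to fly cells, so I will compare protein identifications on four equal spare aliquots per method.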